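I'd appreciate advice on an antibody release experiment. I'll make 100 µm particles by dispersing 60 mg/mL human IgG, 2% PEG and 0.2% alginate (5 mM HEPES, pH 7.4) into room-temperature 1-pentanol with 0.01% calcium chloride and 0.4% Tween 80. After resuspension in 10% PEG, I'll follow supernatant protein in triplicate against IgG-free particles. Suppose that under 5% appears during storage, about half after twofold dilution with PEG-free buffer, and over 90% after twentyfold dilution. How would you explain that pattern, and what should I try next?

Pentanol extracts water from the droplets, concentrating IgG and PEG until the antibody precipitates. In 10% PEG, its solubility stays low. Twofold dilution to 5% PEG permits partial dissolution, and twentyfold dilution to 0.5% permits nearly all of it. Could calcium alginate be controlling release instead? It is outweighed thirtyfold by IgG, and recovery above 90% shows that it traps little permanently.

The pattern is best explained by reversible, PEG-controlled precipitation. Next, run release time courses across 0–10% PEG at fixed volume and particle loading to map the solubility threshold and dissolution rate. Then check the released IgG for monomer content by size exclusion and for retained binding activity.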